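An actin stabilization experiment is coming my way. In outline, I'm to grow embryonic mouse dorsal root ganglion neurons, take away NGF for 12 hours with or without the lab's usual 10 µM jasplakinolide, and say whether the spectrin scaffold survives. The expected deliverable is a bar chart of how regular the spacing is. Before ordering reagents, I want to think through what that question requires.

Survival has two meanings here: spectrin is still present, and it is still ordered. In these cells, 12 hours without NGF reduces order while leaving coverage alone. The drug preserves order, but the odd stretch ends up with tubulin and no βII-spectrin signal. If I score only what stains, I'll never see that. If I average in the blanks, I'll be calling absence disorder.

So βIII-tubulin antibody goes on the order form, and that channel alone will determine which distal axons I sample. From binarized, registered widefield images, I'll work out what fraction of the tubulin centerline is spectrin-positive, accepting gaps only where tubulin is intact and in focus. STORM autocorrelation will give me order separately, as the peak near 190 nm minus the trough near 95 nm, with my rule for empty segments written down. Both measures need matched vehicle controls, with NGF and without.

The reason for the gaps is unknown, but I can quantify them regardless. The deliverable is going to be two charts.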